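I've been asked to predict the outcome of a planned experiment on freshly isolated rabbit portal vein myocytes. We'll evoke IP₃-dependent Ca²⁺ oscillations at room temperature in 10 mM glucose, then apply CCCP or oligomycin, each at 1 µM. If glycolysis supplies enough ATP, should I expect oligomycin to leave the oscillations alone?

To say yes, I'd have to believe that removing one product leaves everything upstream unchanged. Linked reactions seldom promise that, and if an upstream change also touches my readout, I'll blame the missing product. I'm reminded of petals treated repeatedly with iodide to remove hydrogen peroxide. Their superoxide signal rises too, by an unknown mechanism, so altered cell shape can't be pinned on peroxide alone.

My product is ATP, and upstream lies the respiratory chain. In rat arteries, oligomycin can keep that chain reduced and raise reactive oxygen species (ROS), which damp oscillations. So I might see both drugs inhibit even with ample ATP, and wrongly decide that glycolysis can't cope. Other labs' findings are mixed and these are different cells, so I can only suspect it until I check.

I'll ask for vehicle, a 20-minute oligomycin exposure and CCCP, each with and without 10 µM MitoTEMPO to scavenge mitochondrial oxidants. We'll measure total ROS as well as superoxide, with pyocyanin and N-acetylcysteine as positive and negative controls. If I'm right, oligomycin should raise ROS, and the antioxidant should lessen its inhibition while leaving CCCP's intact. If inhibition persists despite normal ROS, I'll measure ATP next.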